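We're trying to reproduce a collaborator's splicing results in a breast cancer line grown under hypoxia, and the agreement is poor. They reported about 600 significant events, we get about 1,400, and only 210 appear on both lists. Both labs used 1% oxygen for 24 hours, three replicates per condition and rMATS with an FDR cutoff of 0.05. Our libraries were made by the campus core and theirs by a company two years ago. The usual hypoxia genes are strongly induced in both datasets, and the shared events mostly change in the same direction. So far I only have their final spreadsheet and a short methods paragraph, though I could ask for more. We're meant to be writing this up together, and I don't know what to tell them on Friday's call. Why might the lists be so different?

Most likely the lists differ in depth and analysis. FDR alone admits many small, poorly covered events, and three replicates leave many near the cutoff. Different rMATS versions or filters add to that, as can poly(A) selection versus ribodepletion, especially if your extras are retained introns. A broader GTF can also lengthen the list, because rMATS builds events from it, adding both real ones and some involving isoforms your cells don't make.

Before Friday, match events by coordinates and plot their PSI changes against yours for all their hits you tested, regardless of your FDR. Good correlation points to power and thresholds.

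Tell them the hypoxia response reproduces and the splicing lists aren't yet comparable. Ask for FASTQs, unfiltered output, commands, GTF and library details. Run both datasets identically, requiring ten junction reads per sample and a PSI change of 0.1. If the GTFs differ, run your BAMs with each and check that the extra calls have reads on every junction, pooling conditions. If well-covered events still disagree, compare cell authentication, confluence and reoxygenation at harvest.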